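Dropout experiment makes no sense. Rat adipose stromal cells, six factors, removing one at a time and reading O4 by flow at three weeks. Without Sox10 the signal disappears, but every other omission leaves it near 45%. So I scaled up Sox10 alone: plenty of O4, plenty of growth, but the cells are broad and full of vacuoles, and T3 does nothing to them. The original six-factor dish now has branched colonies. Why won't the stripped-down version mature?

Most likely Sox10 is enough to switch on O4 and growth in these cells, but needs partners to make an oligodendrocyte. Your dropout only showed that no other single factor is necessary for O4. Score myelin-associated glycoprotein (MAG) plus branching instead. MAG appears unusually early here and rarely with Sox10 alone, whereas untreated cells already have some MBP.

First, stain the branched colonies, Sox10-only cells and vector controls to confirm that MAG separates them in your hands. Then test Sox10 plus each partner, alongside Sox10 alone and all six, keeping the Sox10 dose constant. Use serum-free medium with EGF, bFGF and PDGF-AA, and count small, branched MAG-positive cells at four and six weeks, since converts only start appearing at three to four.

Olig2 plus Zfp536 is my first bet if they're in your set, as Olig2 can add branching with little MAG. If no pair works, take the best pair and add a third, or repeat the dropout scoring MAG. Any surviving dropout dishes could already show which omission loses it.

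If adding partners doesn't help, check three things:

- The cells may be Schwann-like, since Schwann cells also carry O4 and MAG. Stain for myelin protein zero and periaxin, as p75 is unreliable here.
- They may be becoming fat cells or be stressed. Oil Red O will show whether the vacuoles are lipid. If so, reduce serum and insulin; if not, try less Sox10 virus.
- They may need longer, if the six-factor dish is older. Compare at matched ages and densities, withdrawing mitogens when you add T3, because dividing cells mature poorly.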